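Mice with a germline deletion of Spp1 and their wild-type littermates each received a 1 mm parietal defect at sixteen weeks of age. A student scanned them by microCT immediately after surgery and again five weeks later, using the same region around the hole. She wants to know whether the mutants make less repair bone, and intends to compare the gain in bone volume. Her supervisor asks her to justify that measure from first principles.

Repair bone is the sum of outer, edge and dural deposits. With shares w and fractional losses f, the overall loss is therefore

L = w(outer)f(outer) + w(edge)f(edge) + w(dural)f(dural).

When a Cre driver spares the dura, the most heavily weighted term can vanish, and the sites need separate tracing. A germline deletion removes the gene everywhere, so no term drops out through missed targeting. L is then exactly the overall deficit she wants. She should subtract each baseline volume and compare gains between genotypes as planned.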